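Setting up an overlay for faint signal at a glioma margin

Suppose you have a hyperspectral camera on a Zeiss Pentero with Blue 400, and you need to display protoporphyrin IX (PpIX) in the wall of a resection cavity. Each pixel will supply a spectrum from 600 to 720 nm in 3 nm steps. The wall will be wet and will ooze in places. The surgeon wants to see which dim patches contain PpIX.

Remove any constraint that stops the fitted background from rising. On this microscope the background can increase with wavelength even though autofluorescence decreases. A constrained model then fits badly, which probably inflates the uncertainty and understates faint PpIX.

1. Fit every pixel to F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60, where Pₖ are photoproduct spectra and b₁ can have either sign. Avoid simply integrating 620–650 nm, which is less sensitive and more easily fooled by wet reflections.

2. Calculate the coefficient covariance, s²(AᵀA)⁻¹, from the design matrix A and that pixel's residual variance s². Use it to obtain h, the 99.99% confidence half-width for a.

3. Turn off any fixed concentration threshold. Going from 1% to 10% blood can raise the detection limit roughly thirtyfold, so one threshold cannot serve both clean and oozing areas.

4. Tell the surgeon that a clear patch may still hold PpIX, since about half the PpIX-containing pixels near the detection limit will be hidden.

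5. Draw pixels with a > h at opacity 1 − h/a, and leave all others transparent.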